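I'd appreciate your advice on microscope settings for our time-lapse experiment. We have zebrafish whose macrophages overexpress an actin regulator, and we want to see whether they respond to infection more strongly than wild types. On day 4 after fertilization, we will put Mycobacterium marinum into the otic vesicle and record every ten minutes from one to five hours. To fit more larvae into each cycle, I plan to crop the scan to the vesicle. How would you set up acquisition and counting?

Macrophages responding to an infected ear on day 4 tend to accumulate around the vesicle, entering less readily than on day 3. Your crop would permanently discard those cells, and a stronger response might go unseen. Scan a larger volume, even if that means fewer larvae per session.

Start with generously framed movies of infected and mock-injected wild types. These also let you verify the pattern, which so far has only qualitative support. Plot macrophage density by distance from the wall, and find where the infected curve falls to the mock curve. Adopt that distance as your counting margin before looking at the overexpressing fish. Leave extra room in the scan so that you can test whether somewhat smaller or larger margins alter the conclusion.

In each frame, tally the vesicle and the margin separately, then analyze the combined count. Give both lines mock injections, and subtract each line's mock mean from its infected mean at each time point to allow for residents and wound responders.

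If the tight crop is essential, move the injections to day 3.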